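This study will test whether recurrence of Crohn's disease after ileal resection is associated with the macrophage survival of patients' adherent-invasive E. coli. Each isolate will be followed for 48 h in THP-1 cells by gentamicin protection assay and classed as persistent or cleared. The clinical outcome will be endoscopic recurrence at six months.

Conventional scoring uses lysates alone, missing bacteria that leave THP-1 cells alive, as some adherent-invasive isolates do despite normal bulk viability. During the fastest decline, we will therefore wash wells, withdraw antibiotic for two hours, and plate supernatant and lysate. Every isolate will be checked for growth by timed plating of macrophage-free supernatant, because turbidity misses initial divisions. Growth will prompt a shorter window.

Recurrence will be analysed against both lysate survival and the supernatant's fraction of total colonies. Poor survivors with high release will not be coded as cleared.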